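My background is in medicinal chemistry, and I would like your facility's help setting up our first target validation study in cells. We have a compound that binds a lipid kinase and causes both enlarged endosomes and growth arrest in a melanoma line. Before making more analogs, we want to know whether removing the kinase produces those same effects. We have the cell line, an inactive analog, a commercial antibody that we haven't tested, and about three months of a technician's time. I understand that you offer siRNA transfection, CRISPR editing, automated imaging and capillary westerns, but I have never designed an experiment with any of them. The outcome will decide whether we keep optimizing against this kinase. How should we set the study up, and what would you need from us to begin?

I'd use CRISPR knockout in pooled cells as the main test, with automated imaging to measure both effects. siRNA is quicker, but residual lipid kinase can sustain enough activity to make a negative result misleading. Pools also spare you from growing clones, which may fail if losing the kinase arrests growth.

In the first month, we'd establish the assays and editing. We would deliver Cas9 protein with three separate guides against the kinase, alongside a control guide cutting a harmless site and one against an essential gene. We'd aim for at least 80% disruptive edits by sequencing. Those cells also test your antibody on the capillary western, since the correct band should largely disappear.

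The second month would cover three independent experiments, measuring endosome size and cell number from about day 3 to day 14 after editing. Control and knockout cells would each get vehicle, the inactive analog and an eight-point dilution series of your compound. We'd sequence early and late, because unedited cells can overtake the pool and hide an arrest. The third month is for rescue with guide-resistant normal and kinase-dead versions, or for siRNA if editing is poor or the cells die too quickly.

If knockout reproduces both effects and only active kinase rescues them, keep optimizing. If knockout cells grow normally and your compound still arrests them at the same concentration, the arrest is off target, even if the endosomes enlarge. If they grow normally but become resistant, the compound needs the kinase but does something that removal doesn't mimic. Judge the two effects separately, as they may have different causes.

To begin, please send the kinase's name, mycoplasma-tested cells with their culture conditions and doubling time, the antibody, and about 100 microliters of each compound at 10 mM in DMSO. We also need the concentrations and timing that give each effect, plus any selectivity data, since a related kinase might need knocking out too.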